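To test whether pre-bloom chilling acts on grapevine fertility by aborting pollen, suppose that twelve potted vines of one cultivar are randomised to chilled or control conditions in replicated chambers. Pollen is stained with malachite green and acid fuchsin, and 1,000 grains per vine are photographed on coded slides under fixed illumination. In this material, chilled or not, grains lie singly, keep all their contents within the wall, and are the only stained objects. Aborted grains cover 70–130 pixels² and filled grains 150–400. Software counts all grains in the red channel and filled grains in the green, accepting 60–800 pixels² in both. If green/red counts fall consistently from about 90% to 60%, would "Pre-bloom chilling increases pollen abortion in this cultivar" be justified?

If chilling aborts pollen, more grains should lack the cytoplasm that takes up acid fuchsin. Their malachite green walls would still register in the red channel, but they would drop out of the green, where fuchsin absorbs strongly. So the ratio would fall. How else could we get from 90% to 60%?

Extra objects in the red count would do it, such as debris or contents spilled from burst grains. But grains keep their contents and are the only stained objects in both treatments. Clumping could selectively hide filled grains, but they lie singly.

What about the size window? If chilling shrank filled grains below the cutoff, we could mistake small pollen for aborted pollen. But filled grains start at 150 pixels² and aborted ones at 70, and the largest reach only 400, so everything fits within 60–800. That does mean size won't keep aborted grains out of the green count. Still, counting some there would understate abortion, and the channels are separating grains by their staining anyway.

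Could filled grains simply be too faint? About a third of them would have to vanish from the green channel, consistently in chilled vines. Fixed illumination and coded slides remove lighting and scoring bias, and chance variation in staining shouldn't track treatment across vines. A consistent loss of stainable cytoplasm is the very thing this assay scores as abortion.

Randomisation and replicated chambers deal with an odd vine or chamber, and with 1,000 grains the counting error per vine is only one or two percentage points, against a fall of thirty.

So yes, that result would justify "Pre-bloom chilling increases pollen abortion in this cultivar," though how much fertility is lost as a result remains a separate question. I'd go ahead as planned.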